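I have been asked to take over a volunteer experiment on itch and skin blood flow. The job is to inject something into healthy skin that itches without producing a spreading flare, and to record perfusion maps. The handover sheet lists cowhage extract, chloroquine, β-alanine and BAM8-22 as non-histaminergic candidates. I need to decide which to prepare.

I cannot trust "non-histaminergic" to mean flare-free. Cowhage earned that reputation on spicules. Injected, it flares over roughly tenfold more skin, probably by recruiting deeper mechano-insensitive C-fibres. Injected chloroquine also flares, and mostly hurts. That leaves β-alanine, which I will make at 8.9 mg/mL, and BAM8-22, at 0.04 mg/mL, giving 50 µL per site. Histamine release tempts me to discard BAM8-22, but at this dilution any redness should stay local. With so little evidence available, I will pilot both beside vehicle and histamine, looking for itch with no more than about 1 cm² of dilation.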